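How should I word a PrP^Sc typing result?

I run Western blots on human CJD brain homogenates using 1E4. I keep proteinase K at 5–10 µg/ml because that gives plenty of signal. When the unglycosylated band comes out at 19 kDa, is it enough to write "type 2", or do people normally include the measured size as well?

Write "type undetermined", give the size, antibody and digestion conditions, and repeat with more enzyme. At your doses, 1E4 can show 19 kDa for type 1 and for protease-sensitive abnormal PrP too. Surprisingly, digesting less can make the apparent fragment smaller. Titrate up to 100 µg/ml and read only what persists above 25, normally at 50 or more, where both type controls read correctly and non-CJD brain is blank. Call type 2 if 19 kDa survives and 3F4 agrees. Evidence for the shift is limited, so watch your own type 1 control across doses.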